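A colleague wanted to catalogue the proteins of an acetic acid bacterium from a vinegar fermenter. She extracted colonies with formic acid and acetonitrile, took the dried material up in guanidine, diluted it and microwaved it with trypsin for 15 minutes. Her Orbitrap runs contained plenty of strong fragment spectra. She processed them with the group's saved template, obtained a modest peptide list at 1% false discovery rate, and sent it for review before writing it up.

This list probably holds only a third to a half of the recoverable peptides. The template allows two missed cleavages, but such a short, hot digest can leave most peptides with more. Their sequences were never candidates, so even a tidy results table cannot vouch for the digestion.

She should return to the raw files and plot M = z × (m/z − 1.0073), where z is charge, for every fragmented precursor, matched or otherwise. A thorough digest falls mostly below 3,000 Da, and a large heavier population suggests incomplete cutting.

The essential change is to allow five missed cleavages, with masses up to about 6,000 Da and length and charge ranges wide enough for those ions. She should then search representative files at two, three, four and five, changing nothing else. If counts are still rising, she should go higher and adopt the smallest limit near the plateau for the whole batch. Settling for three could sacrifice about a third of the peptides.

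These expectations rest on few species, so she should verify that the new matches contain extra uncut sites and score well above decoys. Her protein count may grow less.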